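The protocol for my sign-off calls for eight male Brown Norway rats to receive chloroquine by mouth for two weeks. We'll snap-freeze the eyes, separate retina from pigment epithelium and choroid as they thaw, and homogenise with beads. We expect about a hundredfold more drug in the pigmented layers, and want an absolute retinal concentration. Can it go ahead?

This puts up with a difficult separation to keep the sample away from chemicals. That trade is often a poor one, because harsh processing can leave much more to measure than anyone expects. Tuberculosis labs can spend a working day extracting DNA, although quick alkaline lysis, which ought to spoil it for sequencing, can serve about as well.

Freezing is our cautious route, and fixative our shunned one. Thawed retina tends to bring pigment with it, and at our ratio one part in a hundred would double the apparent exposure.

I'll ask for a revision, since lightly fixed eyes come apart more cleanly and lose unexpectedly little drug. We should collect any fluids before removing the eye, then allow 90 minutes in 10% neutral buffered formalin at room temperature. Why drug stays is unknown, and measured levels in albino posterior tissue can halve, so I can't promise it for chloroquine. I want whole posterior segments from fixed and fresh fellow eyes compared before we commit.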